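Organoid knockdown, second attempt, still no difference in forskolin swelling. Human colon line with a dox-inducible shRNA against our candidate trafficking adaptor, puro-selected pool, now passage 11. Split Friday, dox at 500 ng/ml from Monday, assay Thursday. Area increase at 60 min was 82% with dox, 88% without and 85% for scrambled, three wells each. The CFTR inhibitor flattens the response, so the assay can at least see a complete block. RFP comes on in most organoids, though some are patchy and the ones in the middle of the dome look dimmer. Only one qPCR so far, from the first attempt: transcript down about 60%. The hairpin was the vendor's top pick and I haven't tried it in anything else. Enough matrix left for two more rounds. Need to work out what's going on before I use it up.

My best bet is that too much protein is left. A 60% transcript drop, measured once, with patchy induction and only three days of dox, doesn't test the adaptor yet. I'll hold the matrix until I know the hairpin works.

1. The hairpin may be weak. I'll compare it with two or three others in Caco-2 or HEK293T cells on plastic, by qPCR and western, aiming for at least 80% protein loss.
2. The protein may turn over slowly. In round one, I'll start dox at the split, refresh it every two days, and blot at days three and seven, comparing 500 and 1,000 ng/ml.
3. The pool may be partly silenced. I'll reselect in puro or sort RFP-bright cells, and plate smaller domes for more even induction. Today, for free, I can check swelling against RFP per organoid in any matched images.
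4. The assay may be saturated, since the inhibitor only shows it detects a complete block. I'll titrate forskolin from about 0.02 to 5 µM in round one and compare early slopes.

Round two gets the best knockdown at submaximal forskolin, with scrambled plus dox and a parallel blot. If protein persists, I'll switch to CRISPR. If it's gone and swelling is unchanged, the adaptor is probably dispensable for this response.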